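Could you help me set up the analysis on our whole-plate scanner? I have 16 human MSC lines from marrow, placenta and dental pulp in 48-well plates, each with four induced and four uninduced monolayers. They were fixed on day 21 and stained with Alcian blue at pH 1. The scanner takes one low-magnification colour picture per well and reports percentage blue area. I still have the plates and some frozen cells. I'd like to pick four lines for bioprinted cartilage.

Take the plates to a microscope before sorting that export. Your scanner counts a blue pixel the same whether it lies in a cell or in deposited matrix. A sheet of internally stained cells can give high coverage and then make very little cartilage. Control subtraction misses cellular staining that arises with induction, and normalising to cell count leaves the two signals mixed.

1. Code the wells and keep the dye in place. Photograph preset positions with 10× and 20× objectives, taking a brightfield and a phase contrast image at each.

2. Label every field unstained, intracellular, extracellular or mixed. Intracellular colour traces the cell bodies and leaves clear gaps, whereas matrix continues past cell borders. Piled cells look dark either way, so label clumps unresolved unless you see matrix at their margins.

3. Keep only lines with more extracellular stain than their own controls across replicates. Cellular colour alone never qualifies.

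4. For each remaining line, calculate the proportion of induced fields containing blue matrix, including mixed fields, and subtract the control proportion. Use this in place of blue area, and call differences within replicate scatter ties.

5. Lay out the results by tissue, but don't exclude a matrix producer for its origin or promote a line for fast growth.

6. If you can spare the frozen cells, compare COL2A1 and SOX9 using one calibrator for all lines. Fold induction can look impressive when the starting level is negligible.

7. After 28 days in printed constructs, check safranin O and type II collagen protein, along with type I collagen and mineralisation.

Stain location is useful for flagging false positives, but the evidence is qualitative and entangled with tissue source. The score has not been validated, including for ranking within a tissue. Print one rejected line too, if there is room, to see whether the screen holds for your cells.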